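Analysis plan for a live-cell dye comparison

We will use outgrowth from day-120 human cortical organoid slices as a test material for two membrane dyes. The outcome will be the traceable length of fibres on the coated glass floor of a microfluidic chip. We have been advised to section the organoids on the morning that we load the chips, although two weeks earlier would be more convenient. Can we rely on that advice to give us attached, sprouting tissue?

Yes, freshly cut slices of this tissue attach to coated glass and sprout. Slices left floating for two weeks fail to attach, which would leave no fibres on which to compare the dyes. The advice rests on practical experience, with no head-to-head comparison of the two schedules, and it does not guarantee that every slice will hold.

We will therefore keep the organoids intact until loading day, cut them at 200–250 µm, and plate after 1–3 hours of recovery in the incubator. Some core necrosis will be accepted. Ring-shaped slices will remain eligible, because cortical tissue tends to lose its dead centre while the surrounding tissue attaches and grows.

We will record the fraction attached after the day-two medium change and assess outgrowth on day four. Detached slices will be reported as preparation losses and will not count against either dye. Widespread detachment will prompt a check of coating, handling and tissue health before a repeat. Sprouting slices will be randomly assigned to the two dyes and traced using identical criteria.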